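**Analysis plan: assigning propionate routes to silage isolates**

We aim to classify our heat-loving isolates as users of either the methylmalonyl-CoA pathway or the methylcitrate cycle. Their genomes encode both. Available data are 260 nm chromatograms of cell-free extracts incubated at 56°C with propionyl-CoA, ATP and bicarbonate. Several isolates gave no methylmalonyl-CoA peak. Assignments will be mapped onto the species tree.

**Resolve the negatives first.** No route will be assigned from a missing peak. At this temperature, extracts may hydrolyze the new thioester to methylmalonate, which our chromatograms cannot show. Succinate is an unreliable substitute because this loss needs no downstream metabolism.

**Primary readout.** We will repeat the incubations with 40 mM NaH¹³CO₃ and measure labeled methylmalonate at 0, 5 and 10 minutes. Stopped samples will be dried, treated with MTBSTFA and analyzed by GC-MS, with standards distinguishing methylmalonate from succinate. Excess label will be calculated as I₂₉₀ − r × I₂₈₉, where I is ion peak area and r is the unlabeled standard's 290/289 ratio, approximately 0.24.

**Decision rule.** An increase requiring both ATP and propionyl-CoA will count as qualitative evidence of carboxylase activity. Because experience with this readout is limited, each extract will also receive authentic methylmalonyl-CoA at 56°C. If that persists, the original negative stands. If it vanishes without giving methylmalonate, we will trace downstream products.

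**Final assignment.** Routes will be mapped only when extract activities agree with proteomics and with alanine and aspartate labeling in cells fed [U-¹³C]propionate.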